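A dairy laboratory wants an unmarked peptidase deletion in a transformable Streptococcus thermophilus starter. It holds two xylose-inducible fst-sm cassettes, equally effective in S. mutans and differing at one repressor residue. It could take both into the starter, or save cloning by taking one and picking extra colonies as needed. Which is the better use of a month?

The second route assumes that tools which tie in one setting are interchangeable in another. However, the balance between surviving uninduced and dying on induction depends on the host, so a tie can conceal a large difference.

Extra picking cannot make up for a cassette that scarcely kills. At a replacement frequency of 0.001, a 95% chance of success takes five colonies with thousandfold selection, but about 2,500 with 1.2-fold selection.

The laboratory should take both. Those two strengths are roughly what XylR(A7T) and XylR(A7S), respectively, give in S. gordonii, despite their equality in S. mutans. The reason is unsettled, and in S. thermophilus either or both might fail. Confirm each allele by sequencing, insert each at the peptidase locus, and count several clones with and without xylose. Proceed with one that grows normally uninduced and falls at least a thousandfold on induction.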